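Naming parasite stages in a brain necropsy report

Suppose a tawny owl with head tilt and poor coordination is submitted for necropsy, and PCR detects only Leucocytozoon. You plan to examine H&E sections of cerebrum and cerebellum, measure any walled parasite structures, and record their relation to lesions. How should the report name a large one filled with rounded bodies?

Likely error: The structure is called a megalomeront although no central body, or enlarged host nucleus, is visible.

Cause: Parasites packed inside a vessel can look much the same, with the vessel wall posing as a capsule. Lineage lSTAL5 produces this picture in tawny owl brain, though examples are very scarce and the vessel identification there depends largely on morphology. The contents resemble separate meronts, but could still be a fragmented megalomeront.

Checks: Search additional H&E levels for the central body. Examine the wall for flat to cuboidal lining cells, branches and enclosed erythrocytes. Blood alone is insufficient, because ruptured megalomeronts can contain it. Stain an adjacent section for smooth muscle actin, confirm that normal vessels label, and read only the structure's wall and encircling cells.

Resolution: Report a megalomeront if a central body lies within one enlarged host cell. If none is found, and actin labeling accompanies a lining, blood or branches, report an intravascular cluster consistent with meronts. In any other case, describe the structure and lesion and state that the stage is undetermined.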